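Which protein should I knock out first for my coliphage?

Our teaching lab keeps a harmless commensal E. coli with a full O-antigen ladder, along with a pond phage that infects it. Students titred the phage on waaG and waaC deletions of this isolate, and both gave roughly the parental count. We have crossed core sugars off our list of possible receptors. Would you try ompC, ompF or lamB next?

I would put the core back on the list. Both mutants lost their O-antigen along with the core sugars, so the phage may be entering through a newly exposed protein while depending entirely on the core in the parent. Nobody knows how common this is, but you can check your isolate.

1. Identify its core type and delete a gene for a side-branch sugar that O-antigen attachment does not need. This is the decisive strain. In Salmonella Typhimurium the choice is waaB, but your core may need another gene.
2. Silver-stain its LPS. A thinned ladder could expose proteins again.
3. Complement the deletion, and make ΔwaaL as a rough control with an intact core.
4. Express branch-mutant titres relative to the parent, and truncation titres relative to ΔwaaL.
5. Assay adsorption even where plaques look normal. Try 0.01 phage per cell for 20 minutes, pellet, and calculate 1 − (supernatant titre / cell-free titre).

Resistance in the smooth branch mutant, reversed by complementation, shows that the sugar is required. Continued sensitivity leaves the main chain unresolved. Afterwards, test your proteins with and without O-antigen.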